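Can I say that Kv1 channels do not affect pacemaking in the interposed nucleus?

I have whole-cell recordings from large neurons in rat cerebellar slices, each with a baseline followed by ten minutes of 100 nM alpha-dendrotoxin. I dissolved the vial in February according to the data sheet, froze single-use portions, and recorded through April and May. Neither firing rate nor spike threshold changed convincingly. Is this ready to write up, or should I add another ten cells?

Test your toxin before doing either. It was roughly two to three months old, and dendrotoxin may lose potency within weeks even when correctly prepared and frozen. Weak toxin makes the channels look unimportant, and ten more cells would share that bias. Single-use portions do not exclude the problem.

1. List the stock's age at every recording and plot effect size against it. A decline suggests fading activity, but a flat plot says little when all the stock was old.
2. Run a leftover aliquot through your usual perfusion lines onto a known responder. For example, spontaneous inhibitory currents in Purkinje cells should increase. Success supports your earlier recordings, while failure cannot tell you when activity disappeared.
3. If you cannot verify the batch, repeat with fresh toxin. Date it, set any exclusion rule beforehand, and finish within about four weeks. That limit rests on thin evidence, so a positive control alongside the recordings counts for more.

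Next, make sure you could see the effect. In these neurons, expect threshold to fall by only 1.5 to 4 mV and spontaneous firing to rise by about 15 to 20 percent.

4. Block fast synaptic transmission in the firing experiments, since the toxin also affects release.
5. Measure spontaneous rate with no injected current. Then use steady current to return the interspike voltage to its control value, because depolarization inactivates sodium channels and can conceal a lower threshold.
6. Average at least 50 peak-aligned spikes per condition and read threshold where dV/dt reaches 10 V/s.
7. Give increasing one-second steps and measure the maximum sustained rate over the final 200 ms. It can drop even as spontaneous firing rises.
8. Examine each cell, since opposite changes in spike width or interspike voltage can cancel.

Claim a minor role in somatic firing only with proven toxin and confidence intervals that exclude meaningful effects. Otherwise, report your measurements and aliquot ages as inconclusive.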